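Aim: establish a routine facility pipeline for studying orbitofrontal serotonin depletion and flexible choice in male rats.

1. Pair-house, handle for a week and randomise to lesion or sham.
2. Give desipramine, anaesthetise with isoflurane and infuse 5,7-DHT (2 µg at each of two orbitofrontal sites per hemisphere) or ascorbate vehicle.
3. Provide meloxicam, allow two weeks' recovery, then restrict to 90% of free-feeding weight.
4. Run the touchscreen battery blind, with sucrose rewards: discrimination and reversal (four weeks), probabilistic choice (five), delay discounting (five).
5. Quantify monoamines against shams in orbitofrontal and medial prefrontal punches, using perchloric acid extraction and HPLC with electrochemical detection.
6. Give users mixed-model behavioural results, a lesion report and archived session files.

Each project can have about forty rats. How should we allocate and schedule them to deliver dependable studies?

Before dividing up forty rats, let's walk one through the calendar. Desipramine protects his noradrenergic terminals while the toxin destroys local serotonin fibres, and the monoamine measurements will check selectivity and medial spread. Two weeks should let surgical pain and meloxicam effects pass. Food restriction and sucrose could influence serotonin and motivation, but shams share both.

He starts discrimination at about week two, probabilistic choice at week six and delay discounting at week eleven. We finally sample his cortex at week sixteen or later. Throughout that time, his raphe neurons are largely alive, because we injured their distant axons. Serotonin axons can regrow, and spared fibres around a small lesion can sprout into it over weeks to months. He may therefore be strongly depleted during reversal but substantially reinnervated during discounting.

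That makes task identity inseparable from lesion age. Normal discounting could mean that serotonin is unnecessary or that it has returned. Likewise, weak depletion at the end could mean either failed surgery or a good lesion that recovered. Putting more rats through the same sequence resolves neither ambiguity. Counterbalancing would spread the problem across tasks while adding order effects, and splitting forty rats among three tasks would leave only six or seven per group. Repeating the infusion would add another injury midway through testing.

I am fairly confident that recovery is a serious risk over sixteen weeks, though its speed at this dose is uncertain. I would make two changes. First, we should give each project one task, using fourteen lesioned and fourteen sham rats and collecting tissue immediately afterwards, roughly six to eight weeks after surgery. Those numbers suit fairly large behavioural effects. Second, we should assign the remaining twelve, six per group and treated identically, to tissue collection on the day testing begins. Each lesion report would then show depletion at both ends of the period in which behaviour was measured.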